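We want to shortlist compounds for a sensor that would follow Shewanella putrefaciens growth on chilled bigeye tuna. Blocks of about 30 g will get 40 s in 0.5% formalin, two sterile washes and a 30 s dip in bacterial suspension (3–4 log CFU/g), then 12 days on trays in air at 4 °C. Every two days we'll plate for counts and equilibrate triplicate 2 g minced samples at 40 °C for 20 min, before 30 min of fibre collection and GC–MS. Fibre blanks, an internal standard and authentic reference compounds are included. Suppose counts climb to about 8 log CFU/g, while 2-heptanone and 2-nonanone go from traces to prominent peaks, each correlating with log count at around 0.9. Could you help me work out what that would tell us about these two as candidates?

Picture a Shewanella cell arriving on the tuna. The formalin has been washed off and most competitors are dead, so after a lag it grows on a cold, moist, nutrient-rich surface, and reaching 8 log CFU/g shows that residues haven't stopped it. As the population becomes dense, fatty acid metabolism can supply beta-keto acids that lose carbon dioxide to give 2-heptanone and 2-nonanone.

Meanwhile, a fish lipid molecule spends twelve days near oxygen and haem iron. It can oxidise without bacteria, and because oxidation and counts both rise with time, a correlation of 0.9 cannot separate them. To mislead you, though, oxidation would have to supply much of both prominent peaks. Tuna's highly unsaturated fat mainly yields aldehydes, unsaturated alcohols and related products, with these saturated methyl ketones usually minor. Some background is plausible, particularly for 2-heptanone, but a mainly microbial source is likelier.

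At sampling, the cell is minced and held at 40 °C for about fifty minutes. It may briefly speed up before heat stress sets in, while ketones already accumulated move into the headspace. That could inflate the peaks somewhat, but is unlikely to create the whole twelve-day trend.

I would shortlist both as reasonable candidate markers of growth on this tuna. The result wouldn't establish Shewanella specificity, since other spoilers make them too, or show how early a sensor could respond. In the next round, measure headspace over intact fish at 4 °C, where concentrations will be lower, alongside uninoculated blocks to quantify the fish's own contribution.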